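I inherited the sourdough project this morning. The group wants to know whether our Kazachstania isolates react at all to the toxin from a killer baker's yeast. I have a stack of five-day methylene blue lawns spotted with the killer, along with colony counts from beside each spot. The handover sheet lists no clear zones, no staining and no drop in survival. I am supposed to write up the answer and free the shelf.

The plates must stay. Those readouts all track death or inhibition, and would miss a late white halo of living, elongated cells. I'll set up matching lawns with a verified toxin-cured derivative, since starvation also changes shape. Timing is uncertain, so I'll try checking on alternate days for a fortnight. Even without rings, I'll count elongated versus normal cells beside each strain and in distant lawn, using one shape rule. Only a change missing around the cured strain implicates the toxin. Meanwhile, my entry is "no killing detected; morphology not assessed."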